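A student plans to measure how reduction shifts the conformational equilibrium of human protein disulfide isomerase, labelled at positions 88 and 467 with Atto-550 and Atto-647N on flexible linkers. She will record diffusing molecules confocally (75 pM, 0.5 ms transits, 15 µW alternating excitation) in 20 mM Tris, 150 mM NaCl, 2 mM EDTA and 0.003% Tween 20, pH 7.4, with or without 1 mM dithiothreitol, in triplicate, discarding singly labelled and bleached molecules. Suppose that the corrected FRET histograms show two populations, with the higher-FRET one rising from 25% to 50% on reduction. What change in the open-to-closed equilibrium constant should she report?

Taking the higher-FRET population as closed, K = closed/open is 25/75 = 0.33 without dithiothreitol and 50/50 = 1.0 with it.

Could the thiol mimic this by acting on the dyes? At 1 mM, even diffusion-limited collisions occur only about once per 100 ns or longer, against fluorescence lifetimes of a few nanoseconds, so quenching is a few percent at most. A dark acceptor would lower apparent FRET, opposite to the change seen, and alternating excitation lets her reject molecules with either dye persistently dark. Neither effect plausibly moves a quarter of the molecules into the higher population.

She should report a threefold increase on reduction, from about 0.33 to 1.0.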